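A baseline that moves in the same direction as a treatment conceals what the treatment does.

An antiviral coating, for instance, may seem useless beside bare stainless steel. During long wet contact, the steel itself can sharply reduce recovery of some viruses, leaving the coating little to improve on.

Likewise, light delivered to control neurons during a maze test can erase novelty preference even in mice lacking the light-sensitive protein, possibly by distracting them. With controls at chance, no memory deficit can show.

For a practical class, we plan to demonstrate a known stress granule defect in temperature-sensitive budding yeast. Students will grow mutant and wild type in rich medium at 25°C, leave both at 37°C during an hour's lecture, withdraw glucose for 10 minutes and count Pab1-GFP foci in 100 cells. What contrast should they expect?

The standard of normality here has been through a stress of its own, which could use up the range needed to see a difference.

- Wild type corresponds to the steel and the control mice.
- Warming corresponds to wet contact and light.
- The mutation corresponds to the coating and the neural manipulation.

Students may well find few foci in either strain, and conclude that the gene is irrelevant.

Evidence is limited, but an hour at 37°C can inhibit these granules even in wild type. Keep cultures at 25°C through the lecture, then give them 10 minutes in prewarmed 37°C medium, or try an hour at 33°C. Rehearse beside unshifted cells, and if wild-type foci are scarce, cut the heating while keeping starvation at 10 minutes.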